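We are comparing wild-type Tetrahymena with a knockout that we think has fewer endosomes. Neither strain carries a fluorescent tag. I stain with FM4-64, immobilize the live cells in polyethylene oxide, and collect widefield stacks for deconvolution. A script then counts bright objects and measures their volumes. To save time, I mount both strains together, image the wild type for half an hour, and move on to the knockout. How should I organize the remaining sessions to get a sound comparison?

Your knockout always waits longer under the coverslip, which could create a phenotype. Mounted Tetrahymena, particularly in polyethylene oxide, increasingly show what appear to be multivesicular phagosomes. These concentrate FM4-64, and your script could report them as enlarged endosomes.

First, follow a trial mount of each strain. Learn to tell large stained bodies containing vesicles from normal food vacuoles and posterior groups of endosomes. Write down an exclusion criterion, and choose a time limit that ends before affected cells are frequent.

Then stagger the labeling, mount each sample immediately before imaging, and alternate strains at matched times after staining. With genotype concealed, inspect the dye through each cell. Acquire and count only cells with few or no multivesicular bodies. A size filter alone is unsafe because the remaining endosomes may also be altered.

Finally, plot counts, volumes, and exclusion rates against minutes on the slide for each strain, since the size of this bias is unknown. If only the knockout has these bodies immediately after mounting, report that as a potentially real phenotype.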